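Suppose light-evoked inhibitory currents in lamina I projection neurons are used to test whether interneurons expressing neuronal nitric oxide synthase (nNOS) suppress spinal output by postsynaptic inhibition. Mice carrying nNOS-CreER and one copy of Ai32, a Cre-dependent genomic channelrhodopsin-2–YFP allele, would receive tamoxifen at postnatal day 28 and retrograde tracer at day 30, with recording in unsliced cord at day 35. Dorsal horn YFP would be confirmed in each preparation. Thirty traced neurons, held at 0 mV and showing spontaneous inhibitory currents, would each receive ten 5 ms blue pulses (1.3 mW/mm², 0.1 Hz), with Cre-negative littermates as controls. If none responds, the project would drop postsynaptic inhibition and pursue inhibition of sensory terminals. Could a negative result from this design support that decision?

For silence to count against postsynaptic inhibition, I need the light to fire the nNOS interneurons, their connections to be intact, and any resulting current to be detectable.

Detection looks secure, since 0 mV gives a good chloride driving force with a usual internal solution, and spontaneous currents show that inhibition is visible. Unsliced cord preserves the axons. Sampling is reasonable too: if even 10% of projection neurons received input, I would miss it in all thirty only about 4% of the time. Ten pulses at 0.1 Hz should cover release failures without much depression.

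That leaves firing, for which my only evidence is YFP. Fluorescence shows recombination and some protein, but does not show enough photocurrent to reach threshold. There is one genomic copy of channelrhodopsin and at most seven days for recombination and membrane accumulation, so I expect modest expression. The light is modest as well, since 1.3 mW/mm² is around the channel's half-activation range before any tissue loss. Lamina I is superficial, but many nNOS interneurons lie deeper, in laminae II and III, and blue light scatters strongly. A 5 ms pulse could plausibly leave them all below threshold.

Would anything expose that failure? Cre-negative littermates would be silent either way, and spontaneous currents can come from any inhibitory cell. All thirty negatives could therefore reflect a single stimulation problem.

As designed, a negative would not justify dropping postsynaptic inhibition. Before collecting the thirty, I would make cell-attached recordings from YFP-positive interneurons across the relevant depths, using the same preparation and pulses. If they fire unreliably, I would lengthen the interval after tamoxifen and raise the light until they fire dependably, then test the projection neurons under those conditions.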